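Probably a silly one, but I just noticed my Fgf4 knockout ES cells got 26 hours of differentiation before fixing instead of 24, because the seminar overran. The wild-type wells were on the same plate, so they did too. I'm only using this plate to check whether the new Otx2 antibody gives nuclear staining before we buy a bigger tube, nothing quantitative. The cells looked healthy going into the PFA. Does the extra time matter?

No, the extra two hours don't matter for this, so go ahead and stain. Otx2 rises within the first day or so of leaving naive conditions and should still be readily detectable at 26 hours. Both genotypes had the same timing anyway, so just note it in your lab book.

Judge the antibody on the wild-type wells. Fgf4 knockout cells are slow to leave the naive state unless you add FGF, so weaker or patchier staining there could be real biology. You're looking for signal that overlaps with DAPI and is clearly above background, and some variation between cells is normal.

Use the supplier's recommended dilution, with one on either side if you have enough wells, and include a well without primary antibody. If you have undifferentiated 2i/LIF cells handy, they make a useful comparison because they should be much dimmer. If the wild-type nuclei light up cleanly, order the bigger tube and ask for the same lot.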